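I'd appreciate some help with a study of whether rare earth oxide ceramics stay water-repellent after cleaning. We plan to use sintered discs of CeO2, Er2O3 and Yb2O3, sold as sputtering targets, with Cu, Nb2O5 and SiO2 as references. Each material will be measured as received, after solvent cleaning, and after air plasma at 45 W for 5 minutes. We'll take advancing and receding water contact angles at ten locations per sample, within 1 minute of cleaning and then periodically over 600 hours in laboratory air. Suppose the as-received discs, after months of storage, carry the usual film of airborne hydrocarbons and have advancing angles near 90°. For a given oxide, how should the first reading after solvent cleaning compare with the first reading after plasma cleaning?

Let's draw the stored disc as an oxide with strongly bound organics against it and looser material on top, then ask what each treatment does.

Solvent dissolves the loose material. But rare earth oxides are basic and hold species such as carboxylates tightly, so a rinse will leave much of the bottom layer. Solvent can also leave its own residue, particularly in the pores of a sintered disc. Retained alcohol or acetone could briefly lower the angle, so we need the discs properly dry. To match plasma, though, the rinse would have to remove nearly all the organic film, because even partial coverage pins an advancing water edge. That is unlikely.

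Air plasma oxidises both loose and bound organics into volatile products. Could it also make the surface wettable by changing the oxide? It can add hydroxyls and some nitrate, and alter the Ce(III)/Ce(IV) balance in ceria. However, erbium and ytterbium remain trivalent, and all three clean oxides hydroxylate in humid air or under the test drop anyway. For modification to explain the contrast, the clean, unmodified surface would have to be water-repellent, which is implausible for these polar, hydroxylated surfaces. It may shift an already low angle slightly.

Finally, roughness and pores can exaggerate spreading on a clean disc and pinning on a dirty one. That affects the exact numbers but should preserve their order.

So we expect the first solvent-cleaned reading to be much higher than the first plasma-cleaned one. As rough estimates, solvent should leave advancing angles around 50–90°, while plasma should give less than 10–20°, often with complete spreading and a receding angle near zero. The plasma-cleaned discs should then climb back over hours to weeks as hydrocarbons return. We should read repellency that survives solvent as evidence of incomplete cleaning.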